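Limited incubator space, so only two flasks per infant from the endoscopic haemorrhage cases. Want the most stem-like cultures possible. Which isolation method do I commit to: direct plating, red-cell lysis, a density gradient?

I'd commit to direct plating of the first undiluted CSF, drawn before irrigation. In preterm cases, this tends to give much more CD133-rich cultures than washout, and they establish without red-cell removal.

- Spin the first draw alone at 300–400 g for ten minutes.
- Plate on Matrigel in DMEM/F12 with N2, B27, 20 ng/mL each of EGF and FGF2, 10 ng/mL LIF and 2 µg/mL heparin, changing the medium at 24–48 hours.
- Give the first CSF both flasks, at different densities initially. If it's scanty, use the second for washout as a backup, but don't pool them.

If blood prevents attachment, lyse in ammonium chloride for five minutes at most and wash twice. A gradient loses more cells, so use one only when debris is overwhelming. Keep any tissue fragments, as they may carry progenitors. For higher purity, sort for CD133 around passage 3.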